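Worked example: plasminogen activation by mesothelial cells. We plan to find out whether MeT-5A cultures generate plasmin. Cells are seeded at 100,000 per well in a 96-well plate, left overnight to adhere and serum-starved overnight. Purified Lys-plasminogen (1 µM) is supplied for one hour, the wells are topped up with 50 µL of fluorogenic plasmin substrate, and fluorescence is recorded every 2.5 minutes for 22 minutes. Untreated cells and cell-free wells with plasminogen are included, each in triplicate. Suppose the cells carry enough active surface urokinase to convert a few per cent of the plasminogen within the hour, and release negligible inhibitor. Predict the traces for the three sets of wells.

Let's begin with what the reader sees. Fluorescence accumulates as substrate is cleaved, so the slope reports active enzyme anywhere in the well. A few per cent of 1 µM gives us roughly 20 to 50 nM plasmin before topping up, which is readily measurable, and serum starvation has removed most serum inhibitors.

What would we see if the cells activated nothing? Any plasmin contaminating the Lys-plasminogen would still give a slope, but it would give the same slope in the cell-free wells. To obscure our result, contamination would need to approach a few per cent, whereas a good preparation should contain far less. Plasmin made by the cells and released into the medium also counts. That prevents us from locating the activity at the surface, but our question is only whether the cultures generate plasmin.

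Could urokinase or other cellular proteases cleave the substrate directly? They would need to rival tens of nanomolar plasmin on its preferred substrate, which is unlikely, and the untreated cells would show it.

So we draw one steep line and two nearly flat ones. Cells with plasminogen rise from the first reading, without a lag, because plasmin has accumulated for an hour. The trace should be roughly linear, perhaps curving upwards as activation continues, or flattening late if substrate runs low. Untreated cells stay near baseline, and cell-free plasminogen stays flat or creeps up slightly. We compare initial slopes, and the clear excess over both controls shows cell-dependent plasmin generation.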